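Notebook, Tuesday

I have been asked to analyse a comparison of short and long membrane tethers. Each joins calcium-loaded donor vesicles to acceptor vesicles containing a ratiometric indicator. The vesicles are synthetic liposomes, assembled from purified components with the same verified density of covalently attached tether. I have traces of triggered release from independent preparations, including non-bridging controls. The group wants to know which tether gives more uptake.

Can I compare these directly? In cells I would hesitate. A different linker can change how much tether reaches peroxisomes and where they sit, so equal expression would not make the comparison fair. Native ACBD5 contacts could also conceal a difference, and I would want to compare the constructs with ACBD5 both present and depleted.

These liposomes, though, contain only what we put in. There is no native tether to remove, the attached density is already equal, and there is no nucleus for vesicles to gather around. The ordinary comparison is the right one.

I will take the baseline and peak from each trace, subtract to get the rise, and average technical repeats within each preparation. Then I will compare long with short across independent preparations, giving the difference and its confidence interval, with the non-bridging control alongside. Baselines and peaks will go in the same table.

If one tether gives more uptake, I will report that. The traces I already have are the right data for the group's question.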